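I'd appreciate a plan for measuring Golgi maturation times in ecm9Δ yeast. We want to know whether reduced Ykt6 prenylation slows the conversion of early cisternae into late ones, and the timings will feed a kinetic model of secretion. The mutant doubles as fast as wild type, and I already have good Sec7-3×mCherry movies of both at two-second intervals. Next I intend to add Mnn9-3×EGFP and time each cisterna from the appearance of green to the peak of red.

Those movies could give your model a false maturation rate. Mnn9 relies on retrograde transport and is depleted from the ecm9Δ Golgi. A dimmer spot crosses your detection threshold later, shortening the apparent interval and possibly hiding a real delay. The faintest cisternae would be missed altogether, and a smaller tag would not help.

You might also never obtain the strain. Despite its normal doubling time, ecm9Δ tolerates bulky tags on Mnn9 or Anp1 poorly, probably because its mannosylation has little capacity to spare. Changing the early marker matters more than any tracking setting.

1. Record what is known about the mutant's glycosylation, mannoprotein layer and sensitivity to calcofluor white or zymolyase. Defects strengthen the case against tagging mannosylation proteins.
2. Drop Mnn9 and Anp1. Don't fall back on Vrg4, since it feeds them GDP-mannose.
3. Start with Yol107w carrying C-terminal 3×EGFP. Both backgrounds accept it, and it pairs with your red Sec7. Keep those colors, as red Yol107w is unvalidated.
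4. Transform the untagged parents in parallel, including a SEC7 tagging control, then combine the markers. If the candidate alone fails in the mutant alone, pick another outside the pathway. Stray colonies may have suppressors or truncated tags. Testing lethality takes tetrads from a tagged heterozygous diploid.
5. Establish that Yol107w is early enough for your purpose, because its cis specificity is uncertain. It should overlap Anp1 in wild type and precede Sec7 in both strains. Compare its total and punctate fluorescence between strains too.
6. Only then track cisternae, normalize each channel to its own maximum, and measure the time from green peak to red peak. Confirm that restoring ECM9 reverses any shift before fitting the model.

This advice rests on one strain background, and lethality of the enzyme fusions is inferred rather than demonstrated, so keep the controls even if construction goes smoothly.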